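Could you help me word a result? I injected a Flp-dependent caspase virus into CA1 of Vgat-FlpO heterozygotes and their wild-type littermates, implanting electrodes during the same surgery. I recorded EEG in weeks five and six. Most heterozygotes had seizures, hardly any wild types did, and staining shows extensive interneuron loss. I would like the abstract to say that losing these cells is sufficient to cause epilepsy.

For now, write: "Ablated carriers had spontaneous seizures, but the effect of ablation could not be separated from the susceptibility of the line."

Vgat-FlpO heterozygotes can seize after injection and implantation alone, possibly a majority of them, at rates like those found weeks after ablation. Your wild types differ in both genotype and cell loss, and staining cannot untangle the two. How widely this susceptibility occurs is uncertain, so test your colony.

The essential addition is a new cohort of carrier littermates randomized to caspase or control virus, with identical surgery. Caspase kills as it is expressed, so injecting it at implantation leaves no clean baseline. To get one, switch to an ablation you can trigger later, with carrier controls for both the construct and the trigger. Let the mice recover for two weeks, collect a week or more of continuous video-EEG, then record through ablation and four further weeks.

For each week, subtract the control carriers' mean change in seizure frequency from that of the ablated carriers. Baseline seizures would limit your claim to worsening of epilepsy.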